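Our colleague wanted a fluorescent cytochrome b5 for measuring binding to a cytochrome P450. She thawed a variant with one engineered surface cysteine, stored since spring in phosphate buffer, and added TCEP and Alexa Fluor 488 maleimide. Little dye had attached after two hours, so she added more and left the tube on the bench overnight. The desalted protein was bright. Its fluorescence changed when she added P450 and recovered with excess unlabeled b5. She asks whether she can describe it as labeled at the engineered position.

Fluorescence and reversible binding look much the same whether the dye sits on a cysteine or on lysines. She therefore cannot claim the position yet. A stored cysteine variant can form a disulfide dimer that survives TCEP, and with the thiol unavailable, an overnight incubation lets maleimide attack amines. Her slow start fits that explanation.

She should first run untreated, TCEP-treated and DTT-treated aliquots of the stock on nonreducing SDS-PAGE, looking for a band at twice the monomer mass. A good starting treatment is 10 mM DTT for 30 minutes at room temperature, adjusted until essentially only monomer remains. TCEP is acceptable only if its lane is equally clean.

She should then reduce a new batch, desalt thoroughly because DTT consumes maleimide, and immediately add fivefold dye for two hours at room temperature and pH 7.4. After free dye is removed, she should find about one dye per protein, correcting for heme absorbance, and almost none on cysteine-free b5 treated alongside. The claim becomes justified when tryptic digestion and tandem mass spectrometry find dye only on the cysteine.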